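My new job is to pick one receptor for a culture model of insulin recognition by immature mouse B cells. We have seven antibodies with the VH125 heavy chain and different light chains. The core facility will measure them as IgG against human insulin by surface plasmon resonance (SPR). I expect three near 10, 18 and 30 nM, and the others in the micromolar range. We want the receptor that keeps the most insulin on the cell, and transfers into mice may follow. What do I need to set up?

I can trust SPR to remove the micromolar clones, but I shouldn't let it choose among the other three. A clone about twofold weaker as IgG can retain insulin roughly ten times longer as surface IgM. That is known for one nanomolar VH125 pair, in just my sort of system. The membrane setting might strengthen binding, or cold staining and washing might favor slow dissociation. The cause is unknown, but comparing on cells is my best bet for a cell model.

1. I will express all three as membrane IgM, with a nonbinding receptor for background.

2. I will stain receptors with a Fab to avoid crosslinking and gate on matched levels. Everything else rests on this, since extra receptors would look like better binding.

3. I will titrate singly biotinylated insulin to saturation on ice, then repeat with unlabeled insulin and a noncompeting detection antibody, keeping washes quick and identically timed. Occupancy is background-subtracted signal over its saturating value.

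4. I will load labeled insulin, add excess unlabeled insulin, and fit signal = background + amplitude × exp(−koff × t). Each half-life is 0.693/koff.

5. I will cross-check by calcium flux, loading 6 nM biotin-insulin and crosslinking with avidin. That response probably reflects retention. I won't rank by the response to micromolar soluble insulin, which can favor the clone that lets go faster.

6. Before predicting capture in mice, I will titrate mouse insulin from 0.1 nM to 10 µM at 37 °C and check the order at subnanomolar levels. Host strain matters too. To measure capture, I can transfer 0.5–2 million GFP-marked cells into MHC-matched hosts given a sublethal 400 rads, then stain for bound insulin about a week later.

I will budget for three constructs and let occupancy and half-life on cells pick the receptor.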